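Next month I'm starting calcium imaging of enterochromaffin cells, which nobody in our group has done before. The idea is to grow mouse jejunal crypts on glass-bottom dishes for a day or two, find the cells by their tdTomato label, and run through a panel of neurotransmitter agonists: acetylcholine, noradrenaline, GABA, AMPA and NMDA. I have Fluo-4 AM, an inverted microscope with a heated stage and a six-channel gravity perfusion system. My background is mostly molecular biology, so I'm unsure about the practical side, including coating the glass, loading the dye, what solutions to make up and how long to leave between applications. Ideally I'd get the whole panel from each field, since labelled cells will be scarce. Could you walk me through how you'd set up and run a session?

I'd use short applications with NMDA last, followed by high potassium to confirm viability. The whole panel should take about 40 minutes per dish.

1. Coat the glass with ice-cold Matrigel diluted 1:100 for an hour at 37°C. Plate crypts centrally with 10 µM Y-27632 and image within 24 to 48 hours.
2. Make saline containing, in mM, 138 NaCl, 4.5 KCl, 2 CaCl2, 1.2 MgCl2, 10 HEPES and 5 glucose, at pH 7.4. Also make a low-magnesium version (see step 7) with 10 µM glycine, and one with 50 mM KCl replacing equimolar NaCl.
3. Load with 2 to 5 µM Fluo-4 AM and 0.02% Pluronic in normal saline for 30 minutes at 37°C, then wash for 15. If dye leaks out, add 1 mM probenecid.
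4. Prepare 100 µM each of acetylcholine, GABA, AMPA and NMDA, the last in the low-magnesium saline. Make 10 µM noradrenaline fresh and protect it from light.
5. Perfuse at 1 to 2 mL per minute, aiming for 32 to 35°C in the bath. Match flow between lines and include a saline-only switch, because these cells are mechanosensitive.
6. Photograph tdTomato, then capture Fluo-4 every one to two seconds with minimal illumination. Record two minutes of baseline and apply agonists for 30 seconds, washing for three to five minutes or until recovery. Vary the order of the first four between dishes.
7. Run low-magnesium saline for just two minutes before NMDA. Return to normal saline, then apply KCl. Magnesium blocks the receptor, but crypts can detach rapidly without it, probably because integrins need it. The safe level is uncertain, so first try this step on spare dishes at 0.6, 0.3 and 0.1 mM, and use the lowest that preserves attachment and KCl responses as well as 1.2 mM does. Some block remains, so a lack of response doesn't exclude NMDA receptors.

That makes eight solutions for six channels, so flush and refill two used agonist lines during washes. Rehearse with food dye to measure the delay.

Analyse background-subtracted ΔF/F0 in KCl-responsive cells, using a fresh dish each run. If AMPA does nothing, retry with 50 µM cyclothiazide to limit desensitisation. If responses run down, split the panel between dishes, and if loading stays poor, consider a GCaMP cross.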